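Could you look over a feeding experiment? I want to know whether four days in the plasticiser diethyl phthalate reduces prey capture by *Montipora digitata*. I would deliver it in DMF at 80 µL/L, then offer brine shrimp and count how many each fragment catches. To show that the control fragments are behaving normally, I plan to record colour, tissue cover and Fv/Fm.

Most people would start by staying under 100 µL/L and accepting a solvent control that looks healthy. However, DMF causes mesenterial filament ejection in at least one clone of your species, probably at doses under that limit. Your three checks detect nothing over four days even at fifteen times the limit. Corals use these filaments in digestion, so the response deserves attention in a feeding assay, although an effect on capture hasn't been shown.

Diethyl phthalate is fairly water-soluble, so dissolve it directly in seawater. Renew at 48 h, and measure concentrations in both new and spent solutions.

If something forces you to use DMF, try the dose beforehand. House six fragments individually in it and six in seawater for 96 h, renewing halfway. Have a colleague who doesn't know the groups score ejection under a stereomicroscope before any food is offered. A gap of one or two fragments calls for a larger repeat. A clear excess means dropping DMF or retesting at about 6 µL/L or less. Even with no excess, score both controls in the main run.

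For this compound, go without the carrier.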